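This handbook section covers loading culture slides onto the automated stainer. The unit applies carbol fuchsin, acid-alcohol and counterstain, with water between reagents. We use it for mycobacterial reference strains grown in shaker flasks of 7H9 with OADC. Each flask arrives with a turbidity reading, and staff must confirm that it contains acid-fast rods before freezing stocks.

Give every smear UV-C after heating, because albumin and heat alone let cells rinse away.

1. Air-dry 30–50 µL over a 1 cm circle to form a thin film.
2. Fix it at 65°C for 2 hours.
3. Irradiate it uncovered, facing up, to make the medium's albumin adhesive. Allow 10 minutes in a 3.5 mW/cm² crosslinker, or at least 4 hours under a closed cabinet's germicidal lamp.
4. Stain alongside uninoculated medium, since debris sticks too. Treat slides as viable.
5. Initially, compare counts against paper-shielded slides, because equipment varies.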